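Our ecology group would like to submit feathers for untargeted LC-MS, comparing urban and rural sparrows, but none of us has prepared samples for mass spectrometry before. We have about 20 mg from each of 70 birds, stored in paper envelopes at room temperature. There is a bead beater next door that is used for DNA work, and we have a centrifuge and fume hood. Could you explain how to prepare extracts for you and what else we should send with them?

I would use a simple methanol extraction of finely cut feather, trying it on a few spares with us first. Use the same feather type and region from every bird, and process urban and rural samples in mixed, random order. Room temperature storage is workable, provided collection dates are comparable between groups.

Wearing nitrile gloves, rinse the feathers briefly in LC-MS grade water and dry them. This removes dust but leaves most preen oil, so tell us if you want that excluded. Cut the vanes into 1 to 2 mm pieces, wiping the scissors with methanol between birds, and weigh 10 mg into solvent-rinsed glass vials with PTFE-lined caps. Dampening with methanol after weighing tames static. I'd skip the bead beater, since DNA reagents and abraded plastic can swamp the signal. If the trial extracts are too weak, mill the feather dry with clean tubes and beads, then weigh the powder into the glass vials before adding methanol, which would draw contaminants from the scratched tubes.

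In the hood, add 1 mL of LC-MS grade methanol, then shake overnight at room temperature in the dark. Transfer the liquid to polypropylene tubes, spin at about 12,000 g for ten minutes, and move 700 µL into autosampler vials. Combine another 50 µL from every extract as a pooled quality control. Store at -80 °C, or -20 °C briefly, and ship on dry ice.

Please include five blanks taken through every step without feather, an extract of unused envelope, some of your methanol, and a spreadsheet listing ID, mass, site, sex, age, collection date and preparation batch.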